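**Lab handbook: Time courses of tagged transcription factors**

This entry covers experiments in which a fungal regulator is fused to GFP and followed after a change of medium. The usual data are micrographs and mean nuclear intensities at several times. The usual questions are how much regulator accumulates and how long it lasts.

GFP can outlive its partner and apparently remain nuclear, so bright nuclei with dark cytoplasm can conceal a declining factor. Any claim about amount needs a matching blot.

1. Test both tag orientations by complementing a deletion strain, because the wrong end can impair function.
2. Freeze biomass immediately whenever you image, so both measurements describe the same moment. Extract cold with protease inhibitors to limit breakdown.
3. Run an anti-GFP Western with about 20 µg per lane. Keep everything from full-length fusion down to free GFP (27 kDa), since this separation reveals what microscopy cannot.
4. Include an untagged strain for background, a light load of GFP alone for size, and a stable fusion to reveal extraction damage.
5. Using unsaturated bands, track the loading-normalized full-length signal and the intact fraction (full-length divided by all GFP-specific bands). A consistently high fraction supports using fluorescence. If it falls, use the full-length band.
6. Blot nuclear fractions for specifically nuclear amounts, because whole-cell extracts pool compartments.

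Test every fusion, as some stay intact. Without a blot, report only that fluorescence persisted.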